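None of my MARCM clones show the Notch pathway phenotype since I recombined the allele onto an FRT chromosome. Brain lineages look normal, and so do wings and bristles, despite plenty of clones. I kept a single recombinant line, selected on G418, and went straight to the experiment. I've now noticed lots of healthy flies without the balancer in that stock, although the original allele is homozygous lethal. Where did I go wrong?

Most likely your line carries the FRT but not the mutation. G418 selects only for the neo marker in the FRT insertion, so both unrecombined FRT chromosomes and the recombinants you wanted survive. Plenty of normal clones and healthy unbalanced flies are just what a plain FRT chromosome would give. The missing step was screening several independent lines for the allele.

Confirm this by crossing your line to the original balanced mutant stock. If progeny without either balancer survive in the expected numbers, the lethal allele is absent. In parallel, cross the original stock to an independent null or a deficiency, to check that it still carries the mutation. If the lesion is known, PCR and sequencing will answer faster.

To rebuild, collect females carrying the mutant chromosome over the FRT chromosome, since males do not recombine, and cross them to balancer males on G418 food at the dose that worked before. Cross resistant males singly to balancer females to establish about 30 to 50 lines. The fraction carrying the allele roughly follows its map distance from the FRT, so at 5 cM expect about one in twenty and set up nearer 100. If the gene is X-linked, as Notch is, establish lines from single balanced females instead, because mutant males die. Check also that the FRT is on the same arm as your gene.

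Discard lines that give viable homozygotes, then test the rest for failure to complement an independent allele or deficiency, which excludes unrelated lethals. For an X-linked lethal, use sequencing or rescue by a duplication. Keep two or three confirmed recombinants, since they may differ in background mutations.

Before returning to brains, make a quick batch of adult clones and look for the wing or bristle defects expected of your allele. That tests the FRT and the mutation together. Keep your present line too, as it could be a useful control once confirmed to be wild type.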